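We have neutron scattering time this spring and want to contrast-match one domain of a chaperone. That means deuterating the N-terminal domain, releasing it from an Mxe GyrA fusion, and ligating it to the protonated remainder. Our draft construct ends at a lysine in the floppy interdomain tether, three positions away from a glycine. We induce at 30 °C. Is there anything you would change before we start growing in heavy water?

I would move the endpoint to that glycine. Lysine looks safer in published rankings, but it can hydrolyze during growth, wasting perhaps half your deuterated domain. With glycine, that waste is usually below a tenth, and release is better than the rankings suggest. Soak the loaded chitin in 200 mM MESNA, strongly buffered at pH 7.4, for 12 hours or longer at room temperature.

Not every group finds this, so rehearse both constructs in ordinary water. Compare free intein with intact fusion on thiol-free gels, and keep whichever construct delivers more ligated chaperone.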